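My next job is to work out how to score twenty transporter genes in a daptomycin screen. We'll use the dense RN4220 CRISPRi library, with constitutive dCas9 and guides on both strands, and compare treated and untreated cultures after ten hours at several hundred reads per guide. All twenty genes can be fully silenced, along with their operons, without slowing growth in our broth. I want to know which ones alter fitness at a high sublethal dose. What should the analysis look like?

The choice of guides turns on whether the strong ones will still be there to count. In this strain, many coding-strand guides against ribosomal genes drop below 10 reads with and without drug, because the knockdown itself is so costly. For those genes I would look separately at the milder template-strand guides.

My transporters can be silenced at no cost in this broth. Their coding-strand guides should therefore stay plentiful in the untreated culture and give me a sound baseline. Even if one vanishes under daptomycin, loss from that arm alone is evidence of sensitization. Ordinary coding-strand scoring is the right analysis.

First, I'll map the reads from the initial pool and both endpoints, annotate the strands, and pull out the coding-strand guides for my twenty genes. I'll remove any that were poorly represented at the start.

Second, I'll normalize for depth and calculate log2(treated/untreated) for each guide in each replicate. A small pseudocount will handle zeros in the treated arm. I won't filter on treated counts, as that could throw away the most sensitive strains.

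Third, I'll center the ratios on the intergenic guides and take the median for each gene. Template-strand guides stay out of that median, where their weak repression would dilute an effect, and out of the control set too.

Fourth, I'll compare each median with those of equally sized random groups of intergenic guides. I'll test both directions and correct for twenty comparisons.

Fifth, I'll check that independent guides and replicates agree, and note downstream genes that could share the knockdown.

Finally, I'll rebuild one or two leading hits and count colonies with and without daptomycin beside a non-targeting strain, as I would for any screen. The table I take to group meeting will rank all twenty transporters by their coding-strand scores.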